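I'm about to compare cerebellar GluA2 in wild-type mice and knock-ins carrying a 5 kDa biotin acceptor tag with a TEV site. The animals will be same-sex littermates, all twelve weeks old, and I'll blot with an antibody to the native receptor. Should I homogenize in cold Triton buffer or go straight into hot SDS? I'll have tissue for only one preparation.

Age differences are the usual worry in such comparisons, but your littermates settle that.

What matters more is that the target itself differs between groups. Two versions of a molecule may be detected unequally, and you can check by converting them to the same version, provided your preparation allows it.

Your tagged receptor can smear on a blot and appear significantly depleted when it isn't, an effect that remains unexplained. SDS would inactivate the protease that removes the tag, leaving you unable to interpret a weak band.

So use cold Triton, and omit cysteine-alkylating inhibitors. Divide every lysate, including wild type, between TEV and mock treatment. Start with 1 µg of enzyme per 50 µg of protein, at pH 8 with 1 mM DTT, for an hour at 30°C, and increase as needed until the receptor's tag signal is gone. Only then add SDS. Run all four conditions together and read abundance from the cleaved samples.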